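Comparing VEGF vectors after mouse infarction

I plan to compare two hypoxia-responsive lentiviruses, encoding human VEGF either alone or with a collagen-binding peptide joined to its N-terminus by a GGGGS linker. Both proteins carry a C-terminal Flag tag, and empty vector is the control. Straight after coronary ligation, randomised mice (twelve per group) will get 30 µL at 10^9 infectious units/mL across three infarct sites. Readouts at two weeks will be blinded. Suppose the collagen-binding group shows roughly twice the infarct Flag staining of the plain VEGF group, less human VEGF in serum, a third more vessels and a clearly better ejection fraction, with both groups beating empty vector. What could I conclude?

Let's put rough numbers on the board. We inject 3 × 10^7 infectious units into a heart weighing a little over 100 mg. Some of the 30 µL will leak, but equally in both groups. Lentiviral expression takes a few days, while ischaemic myocytes die within hours, so we are mainly testing border-zone vessel growth and remodelling. Collagen accumulates from late in the first week, so expression, scar formation and our two-week readout overlap well.

Could the binding sites run out? Suppose the scar holds roughly 0.1 to 1 mg of collagen. At 300 kDa, that is about 0.3 to 3 nmol. Even a generous 10 ng of VEGF dimer is only about 0.2 pmol. We have at least a thousandfold excess of collagen, so saturation is unlikely even if only a few percent is accessible.

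Next, could the peptide change VEGF itself? The receptor-binding surfaces lie in the folded core, and a short peptide on a flexible linker at the N-terminus should disturb them little. To explain the extra vessels, the fusion would have to be appreciably more potent, whereas fusions usually leave potency unchanged or reduce it. Greater potency also wouldn't readily explain more protein in the infarct and less in serum.

That opposing pattern also helps us judge production. Higher expression should raise both measurements. Poor secretion could give more staining and less serum VEGF, but protein trapped inside cells should give fewer vessels, and we see a third more. Extracellular retention explains all the observations together.

We can conclude that the collagen-binding vector keeps more VEGF in the infarct, lowers systemic exposure, and improves vascularity and ejection fraction over plain VEGF at two weeks. Retention is the likeliest cause, although doubled staining is only a semiquantitative measure. A matched VEGFR2 dose-response would tighten the mechanistic claim, and lasting benefit would need longer follow-up.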